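Dear student,

Seven conserved genes are all that routine typing reads from Staphylococcus aureus. Mice can arrive carrying bacteria that match an experimental strain at every one, so even a failed inoculation yields the expected type. Any brief identifier may fit both what you seek and something that was there anyway.

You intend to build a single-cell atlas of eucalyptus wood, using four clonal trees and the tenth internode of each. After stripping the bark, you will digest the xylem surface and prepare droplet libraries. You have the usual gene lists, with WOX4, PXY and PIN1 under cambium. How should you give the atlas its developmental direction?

Your three genes, like those seven, cannot separate populations that share them. The resemblance is one of logic only, and your possible residents are rays. In poplar they express all three, while most true initials depart with the bark. Rooting on them reverses the ray lineage, and in situ probes can endorse the error because rays traverse young xylem. Evidence across laboratories is mixed, so for eucalyptus this remains something to test.

Carrier mice can be excluded, but rays belong in your atlas and must be recognised. Collect triplicate microdissected rays, vessels and fibers from the same internodes. Assign clusters where whole-transcriptome correlation and shared upregulated genes agree, and only then draw arrows toward those three endpoints.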